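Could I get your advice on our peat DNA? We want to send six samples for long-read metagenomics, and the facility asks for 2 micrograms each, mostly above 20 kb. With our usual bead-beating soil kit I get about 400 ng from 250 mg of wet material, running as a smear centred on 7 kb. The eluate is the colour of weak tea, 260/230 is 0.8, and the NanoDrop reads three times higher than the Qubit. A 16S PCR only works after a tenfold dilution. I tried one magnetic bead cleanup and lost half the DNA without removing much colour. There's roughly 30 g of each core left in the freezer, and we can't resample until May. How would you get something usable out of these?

I'd re-extract from about 5 g per core using gentle lysis. Bead beating is shearing the DNA, while humic acids explain the colour, inflated NanoDrop reading and PCR inhibition. They also follow DNA onto magnetic beads. Your current yield scales to 8 micrograms before losses, so trial one sample, keeping the rest frozen.

- Grind briefly in liquid nitrogen and add 13.5 ml of buffer containing 100 mM each of Tris, EDTA and sodium phosphate at pH 8, 1.5 M NaCl and 1% CTAB.
- Digest with lysozyme (1 mg/ml), then proteinase K (0.1 mg/ml), for 30 minutes each at 37°C. Add SDS to 2% and incubate for two hours at 60°C.
- Spin, extract the supernatant twice with chloroform, and precipitate with 0.6 volumes of isopropanol. Use wide-bore tips and never vortex.
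- Purify on a gravity anion-exchange column, such as a Genomic-tip. If colour persists, run a low-melting agarose gel, where humics migrate ahead, and recover DNA above 20 kb with agarase.

Quantify by Qubit, and look for a 260/230 near 2 and successful undiluted PCR before shipping.

If that falls short, ask about low-input PacBio HiFi, which can use cleaned 7 to 10 kb DNA. Keep your bead-beaten extracts for short reads too, since gentle lysis underrepresents tough cells.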